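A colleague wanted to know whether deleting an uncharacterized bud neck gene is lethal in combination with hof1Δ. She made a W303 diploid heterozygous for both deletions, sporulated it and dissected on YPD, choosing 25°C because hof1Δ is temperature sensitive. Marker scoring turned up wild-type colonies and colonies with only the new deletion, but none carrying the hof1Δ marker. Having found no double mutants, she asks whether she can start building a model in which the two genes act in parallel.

Repeat the dissection on nonselective synthetic complete glucose plates at 25°C before inferring any interaction. In W303, hof1Δ alone is enough to kill a spore on YPD at that temperature, whereas most such spores grow on synthetic medium. Her double mutants would therefore be missing even if the second deletion did nothing. The absent hof1Δ single mutants are the giveaway.

She should use fully supplemented plates, including adenine, histidine, leucine, tryptophan and uracil, and allow roughly four to seven days for small colonies. Patching, marker scoring and growth for freezing must also use synthetic medium at 25°C, since YPD harms established mutants too. Colony PCR will distinguish the deletions without a transfer to rich drug plates.

Next she should count all four genotypes, which are expected in equal numbers if the genes are unlinked. Only when hof1Δ singles are recovered nearly as often as wild type does a lack of doubles support a lethal interaction, and then only under the conditions tested. The model should wait for those counts.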